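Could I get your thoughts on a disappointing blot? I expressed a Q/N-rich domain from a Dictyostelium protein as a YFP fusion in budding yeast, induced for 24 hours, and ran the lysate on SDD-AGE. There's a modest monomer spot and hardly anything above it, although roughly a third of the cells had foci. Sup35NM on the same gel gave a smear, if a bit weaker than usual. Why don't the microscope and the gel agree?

My best bet is that the foci are real but aren't SDS-resistant. Q/N-rich domains often form condensates or loose aggregates that look convincing under the microscope and dissolve in 2% SDS. Your Sup35NM smear shows that the method basically worked, but the modest monomer and weaker control leave room for a false negative.

The other possibilities, likeliest first, are these:

- There may be too little polymer to detect. Only a third of the cells have foci, and some domains convert slowly. Induce for 48 and 72 hours, load 50 to 100 µg of protein, transfer overnight and expose longer. Use a [PIN+] strain, which helps many Q/N-rich domains nucleate.
- The aggregates may have been lost with the debris. Clear at only about 500 g for two minutes, and keep the pellet.
- The polymers may be fragile or degraded. Use fresh lysate with protease inhibitors, incubate in sample buffer at room temperature, and keep the gel cool. Your monomer spot could even be cleaved YFP, which SDD-AGE resolves poorly.
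- The polymers may not have entered the gel. Some amyloids give a smear only after boiling, probably because heat breaks up very large assemblies, though how often is unknown. Run an aliquot boiled for about seven minutes beside the unheated one, and include the wells in the transfer.

The quickest check is an ordinary western of boiled total lysate, supernatant and pellet, which will reveal both cleavage and losses in the spin. Meanwhile, put uncleared lysate under the microscope with and without 2% SDS. Foci that vanish only in SDS support my first explanation, although YFP fluorescence can also suffer, so treat Sup35NM alongside.

For the next gel, compare 24, 48 and 72 hours, splitting each lysate between 2% SDS (unheated and boiled) and 2% sarkosyl, which is gentler. A smear in either SDS lane suggests amyloid, and it needn't collapse on boiling as long as Sup35NM does. A late smear suggests slow formation, while a smear only in sarkosyl suggests a less stable assembly.

If all stay negative with a strong control, try FRAP or five minutes in 5 to 10% 1,6-hexanediol. Rapid recovery or dissolution would favour a condensate, and you could reasonably report that the domain forms SDS-sensitive foci in yeast.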